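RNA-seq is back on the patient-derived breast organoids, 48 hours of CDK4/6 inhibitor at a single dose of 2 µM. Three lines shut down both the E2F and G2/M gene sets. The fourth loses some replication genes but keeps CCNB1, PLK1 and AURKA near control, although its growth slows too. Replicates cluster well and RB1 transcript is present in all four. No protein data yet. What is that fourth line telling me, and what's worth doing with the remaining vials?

The fourth line most likely isn't entering a full RB-dependent G1 arrest. Cells held in G1 for 48 hours should lose CCNB1, PLK1 and AURKA, so some are probably still cycling or have stopped later in the cycle. I'd consider three explanations, in this order:

- RB works, but CDK2 partly bypasses the block, often through high cyclin E. This fits the partial loss of replication genes.
- RB is nonfunctional despite the transcript, and the slowing is off-target, which is plausible at 2 µM, especially with abemaciclib.
- Cells are accumulating in G2/M, retaining mitotic transcripts while dividing less. At micromolar doses some CDK4/6 inhibitors may reach CDK2 or CDK1 and cause this with or without working RB, so one dose can't establish that the line is resistant.

Before thawing anything, check your compound's potency against those kinases and inspect the RB1 reads for mutations, missing exons and abnormal splicing. Compare baseline CCNE1, CDK6, CCND1 and CDKN2A across the lines. High CDKN2A with low CCND1 suggests RB loss, while a p53 response after treatment would suggest stress.

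Then thaw one vial of the fourth line and one responder, and expand and refreeze before experimenting. Treat both with vehicle, 0.1, 0.3, 1 and 2 µM for 48 hours, and collect these readouts:

- Run EdU with DNA content after a two-hour pulse, adding phospho-histone H3 if possible. This is the priority if material is short, because it separates continued cycling from G1 or G2 accumulation.
- Blot total RB, phospho-RB S807/811, cyclin E1, cyclin A2, cyclin B1 and p16 at vehicle, 0.3 and 2 µM. Remove the matrix with cold recovery solution first so it doesn't distort loading. RB and p16 staining on an existing tumour block could save material.
- Follow growth for seven to ten days by imaging or cell counts, since ATP assays can understate arrest.

If RB stays phosphorylated and EdU persists, test whether adding a selective CDK2 inhibitor completes the arrest. If RB is absent and growth slows only at the top doses, check with a second, more selective CDK4/6 inhibitor, as failure to reproduce the slowing would support an off-target effect. If cyclin B1 falls at 0.3 µM but partly returns at 2 µM, with more 4N cells and growth still suppressed, suspect additional targets and use the lower dose for mechanistic work. If RB is present and the picture remains unclear, sequence RB1 and check CCNE1 copy number.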